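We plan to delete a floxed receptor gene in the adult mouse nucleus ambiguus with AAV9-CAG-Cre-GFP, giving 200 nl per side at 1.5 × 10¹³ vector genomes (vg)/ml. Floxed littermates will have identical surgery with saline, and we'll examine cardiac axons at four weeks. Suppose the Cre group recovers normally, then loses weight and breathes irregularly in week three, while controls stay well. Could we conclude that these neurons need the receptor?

Pipette damage is the obvious rival explanation, but your saline mice get the same track and volume. What they lack is the delivery vehicle, which the other group gets in quantity, in a place where small disturbances affect the whole animal. Whenever a vehicle can do harm after a quiet interval, its effects are easily credited to the cargo, because the delay looks like the time the cargo needs to work.

You would read two healthy weeks as the time taken for the receptor to disappear, and the decline as proof that it is essential. Yet you might see that same course with a dispensable gene. Sudden toxicity has been reported two to three weeks after AAV injection into the mouse ventrolateral medulla, and it is a concern even in simple tracing. Nobody knows why it happens. Your result would therefore not establish a requirement for the receptor.

For AAV9-CAG reporters, the reported way around it is a roughly tenfold dilution to 1–2 × 10¹² vg/ml, with 50 nl at each of three sites about 300 µm apart, which still labels axons in cardiac ganglia. Start there, adding one part of your stock to nine of cold sterile PBS. A Cre vector given bilaterally may be tolerated differently, so first follow mice without the floxed allele for the whole four weeks, with daily checks and humane endpoints agreed beforehand. Reduce the dose if they decline. Then confirm that the tolerated dose deletes the gene, and give that same dose to non-floxed controls in the real experiment.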